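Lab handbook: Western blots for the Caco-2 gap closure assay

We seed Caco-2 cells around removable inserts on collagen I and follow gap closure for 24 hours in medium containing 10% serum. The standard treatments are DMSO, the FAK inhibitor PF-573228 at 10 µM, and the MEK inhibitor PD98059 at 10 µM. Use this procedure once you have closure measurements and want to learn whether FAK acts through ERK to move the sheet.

1. **Lyse sister dishes at 1 hour and 24 hours, with a DMSO dish for each time.** This matters most, because the pathway diagram predicts these responses poorly. PF-573228 can drive phospho-ERK above baseline in the first hour, and to roughly double by the next day, while FAK phosphorylation and closure decline. PD98059 can suppress ERK at first and then allow a rebound, so a late blot alone makes it look inactive.

2. **Probe every lysate for FAK-pY397, total FAK, phospho-ERK and total ERK.** Effects can travel upstream, and MEK inhibition can increase FAK phosphorylation.

3. **Calculate fold change = (phospho/total, treated)/(phospho/total, same-time DMSO).** Use two-sided tests, since testing only for a decrease would miss an overshoot.

4. **Set replicate numbers from a pilot.** Expect late ERK values to scatter most, and plan around them.

5. **Assess FAK inhibition from pY397.** Even partial inhibition can accompany a strong ERK band, so that band is no reason to discard the run.

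6. **Add intermediate harvests if a response changes direction.** Find when suppression ends and compare closure over those intervals. A wider final gap under PD98059 may reflect only the early blockade.

7. **Follow an overshoot with a dose series and an unrelated inhibitor or knockdown.** A rise that persists supports an on-target effect. Loss of negative feedback is an untested explanation, and 10 µM may hit other targets.

8. **Dose the blot dishes on the same schedule as the gap dishes.** This includes any FAK activator, because a short pulse can leave late phospho-ERK elevated when continuous exposure does not.

9. **Repeat both harvests whenever the line, dose, serum or confluence changes.** These expectations rest on narrow evidence, mainly from subconfluent Caco-2 islands. In other systems, FAK inhibitors can lower phospho-ERK or leave it alone, and slow closure will not reveal which happened.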